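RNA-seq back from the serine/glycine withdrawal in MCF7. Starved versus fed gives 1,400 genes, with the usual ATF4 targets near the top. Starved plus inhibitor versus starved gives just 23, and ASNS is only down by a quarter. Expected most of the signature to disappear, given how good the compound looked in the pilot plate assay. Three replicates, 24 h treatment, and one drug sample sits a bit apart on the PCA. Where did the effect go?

My best bet is that the compound only partly inhibits the response by 24 h. If it acts like ISRIB, it loses effect as eIF2α phosphorylation climbs, and even reduced ATF4 can sustain transcription. A short pilot, especially with a reporter, could easily overstate that. Next I'd suspect inadequate exposure, through instability or a different stock, serum or cell density, and then the odd replicate.

Check that replicate first, since it costs nothing. Plot ASNS, PSAT1, TRIB3, CHAC1 and DDIT3 for each sample. If two drug samples fall substantially and the third looks starved, suspect a missed dose or swap. If all three fall by a quarter, inhibition really is weak. Check library quality and rerun without it, but only exclude it for a documented reason.

Then plot drug fold changes against starvation fold changes for the induced genes. A slope near minus 0.25 would mean broad, partial reversal that three replicates mostly can't detect gene by gene.

Before sequencing again, run qPCR and an ATF4 blot at 6 and 24 h with three doses, including fed controls, the exact pilot conditions and an arm redosed at 18 h. Rescue by redosing points to drug loss, so replenish it. If suppression is only early regardless, sequence at 6 to 8 h with four replicates. If it is always weak, try milder starvation and check the pilot for toxicity or reporter interference.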